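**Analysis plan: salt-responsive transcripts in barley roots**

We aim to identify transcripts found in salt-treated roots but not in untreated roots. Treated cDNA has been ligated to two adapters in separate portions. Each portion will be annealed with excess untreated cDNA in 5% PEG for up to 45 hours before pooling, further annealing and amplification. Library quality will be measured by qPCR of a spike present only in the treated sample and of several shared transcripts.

Long first hybridizations will be followed by an increase to 15% PEG, because depleted strands may otherwise form too few dual-adapter hybrids to produce any library. Pooled samples will receive one volume of 55% PEG per four volumes, without denaturation, and anneal for 24 hours at 68 °C.

Since timings from mammalian material may not transfer to barley, we will cross first steps of 8, 24 and 45 hours with constant or increased PEG. We will score amplification first, then select the reliably amplifying combination with the highest spike enrichment.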